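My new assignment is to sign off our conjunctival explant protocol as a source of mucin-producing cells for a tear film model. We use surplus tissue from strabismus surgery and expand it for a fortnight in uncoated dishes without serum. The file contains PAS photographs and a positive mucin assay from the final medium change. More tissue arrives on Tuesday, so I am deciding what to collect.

Ordinarily I'd stain the final dishes and test their medium, but leftover granules could satisfy both checks long after synthesis had ceased. I need a trajectory. On Tuesday I'll bank RNA and protein from uncultured epithelium, then harvest sister dishes after one and two weeks, leaving out the explants. Each donor's banked sample will anchor my MUC5AC transcript levels and high-molecular-weight MUC5AC blots. Alongside those, I'll follow stored mucin and release over a fixed interval, both per microgram of protein. I'll sign only if message and full-size protein persist and neither storage nor secretion slides.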